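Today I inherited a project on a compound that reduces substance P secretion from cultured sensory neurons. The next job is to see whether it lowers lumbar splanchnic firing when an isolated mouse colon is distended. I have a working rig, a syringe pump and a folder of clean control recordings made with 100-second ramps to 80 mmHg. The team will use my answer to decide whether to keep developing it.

Ordinarily I would reuse those ramps, but they recruit no detectable substance P component, so a working inhibitor could look inactive. Instead, I will run two reference ramps to 40 mmHg at 1 mL/h, apply compound or vehicle, and distend once to 120 mmHg over about 10 minutes at that rate. I will compare firing above rest, scaled to the second reference ramp's peak increase. Roughly a third should be peptide-dependent. Evidence is limited, so a separate group with 10 µM aprepitant must show inhibition before I trust a negative result.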